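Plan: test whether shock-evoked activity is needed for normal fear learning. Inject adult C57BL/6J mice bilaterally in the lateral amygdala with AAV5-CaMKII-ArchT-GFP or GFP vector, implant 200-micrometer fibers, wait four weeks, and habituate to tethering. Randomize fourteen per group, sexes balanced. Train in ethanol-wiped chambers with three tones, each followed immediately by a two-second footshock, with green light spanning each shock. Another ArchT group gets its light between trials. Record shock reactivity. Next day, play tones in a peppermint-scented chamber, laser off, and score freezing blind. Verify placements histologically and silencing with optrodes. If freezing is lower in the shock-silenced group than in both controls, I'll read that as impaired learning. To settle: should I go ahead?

Consider what a lateral amygdala neuron receives on each trial. Tone input arrives first, and the shock then supplies depolarization thought to strengthen the recently active synapses. Because your shock follows the tone, light spanning the shock largely spares the auditory response. That makes it unlikely that you would simply be preventing the amygdala from registering the tone.

When the light ends, the neuron may fire a rebound burst, and proton pumping can shift its pH. These concerns grow with prolonged illumination, whereas you use three pulses of roughly two seconds. The between-trial group receives the same perturbation, covering lasting effects, and the optrode recordings should reveal substantial rebound. A burst just after the shock would also seem more likely to restore some teaching signal than to create a deficit.

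The mouse may see the green light, which could compete with the tone as a cue, and the tissue may warm slightly. The GFP group experiences both at the same point in training. Silencing might instead blunt the immediate response to shock, but your reactivity measure checks for a gross sensory or motor change.

By the next day, ArchT has long been inactive, so acute suppression of freezing cannot explain the result. Toxicity from expression would affect both ArchT groups. The changed chamber and odor reduce the contribution of contextual fear, while tether habituation limits handling stress. Incomplete silencing would mainly weaken a negative result, and histology will show whether expression and fiber placement support attribution to the lateral amygdala.

Go ahead as planned. If the shock-silenced group freezes less than both controls, I would be fairly confident that activity in these neurons during the shock is needed for normal fear learning, with little risk that the light itself explains the deficit.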